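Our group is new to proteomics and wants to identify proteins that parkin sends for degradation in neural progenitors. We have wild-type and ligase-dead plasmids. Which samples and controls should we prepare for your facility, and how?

Prepare wild-type parkin, ligase-dead parkin and empty vector, each with vehicle or mitochondrial depolarization, in four independent replicates. Parkin's ligase is largely inactive until stimulated, so try 1 µM each of antimycin A and oligomycin for 6 to 12 hours.

Save matched RNA, because parkin can also repress transcription and catalytic cysteine mutants can lose both functions. Prioritize proteins that fall with wild type, but not the mutant, while their mRNA holds steady. Where both fall, try wild-type parkin with a nuclear export signal, which should preserve cytoplasmic degradation without repression. Verify its export, activity and loss of repression in your progenitors.

Pilot by western first, checking equal parkin expression and MFN2 loss, and confirm viability. Untagged parkin is safest because N-terminal tags can activate it. Use lentivirus if transfection is poor.

Aim for 1 to 2 million cells per sample, or 50 to 100 µg protein. Wash three times in cold PBS, snap-freeze the pellets and send them on dry ice.

To support direct ubiquitination, add diGly profiling at 1 to 2 hours, allowing about 1 mg protein per sample. Confirm amounts with us before scaling up.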